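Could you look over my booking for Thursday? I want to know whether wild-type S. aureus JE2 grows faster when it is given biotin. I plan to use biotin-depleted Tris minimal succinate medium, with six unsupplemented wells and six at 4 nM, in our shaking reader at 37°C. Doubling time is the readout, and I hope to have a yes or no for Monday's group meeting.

Book a 30°C run as your main experiment. In that medium, 4 nM biotin shortens JE2's doubling time by roughly a third at 30°C, whereas at 37°C it has no detectable effect on growth rate. Thursday's plan could therefore give you a misleading no.

Findings vary among labs, so confirm this with your own cells and medium. Share one washed inoculum at OD600 0.0001 across both doses and both temperatures, with three wells each, and allow up to 40 hours. Bring both comparisons on Monday, and lead with the 30°C doubling times.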